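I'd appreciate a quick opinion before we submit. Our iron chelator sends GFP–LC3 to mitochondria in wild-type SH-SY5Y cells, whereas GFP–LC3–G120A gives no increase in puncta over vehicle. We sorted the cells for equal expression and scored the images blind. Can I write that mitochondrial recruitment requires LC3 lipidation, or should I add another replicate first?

Spend that effort on ATG5-knockout cells. Every wild-type replicate contains native lipidated LC3, which may hide the mutant's ability to bind by outcompeting it.

Verify that the knockout makes no LC3-II after chloroquine. Then test each construct in both backgrounds, scoring chelator minus vehicle puncta for each pairing. Should both reach mitochondria in knockouts, lipidation is dispensable. Should neither, despite the target mitochondria being present, your claim is supported. Masking has little evidence behind it, so you may be right. Meanwhile, write only that G120A was not recruited alongside endogenous lipidated LC3.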